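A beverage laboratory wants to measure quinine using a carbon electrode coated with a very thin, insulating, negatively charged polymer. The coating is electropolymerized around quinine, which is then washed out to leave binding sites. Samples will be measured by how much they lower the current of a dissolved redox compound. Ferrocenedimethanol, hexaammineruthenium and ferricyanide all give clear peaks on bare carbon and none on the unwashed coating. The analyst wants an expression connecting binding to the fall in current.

Approximate solution transport and the extracted film as series resistances, D and F. Binding multiplies F by 1 + b. Thus I₀ ∝ 1/(D + F), I ∝ 1/(D + F + bF), and

S = (I₀ − I)/I₀ = bF/(D + F + bF).

Blocking before extraction appears nowhere. Extraction can make F negligible for ferrocenedimethanol and hexaammineruthenium, giving tall peaks but almost no S. Start therefore with ferricyanide, which the anionic film should still hinder. Confirm that I₀ is measurable but clearly below bare, and that S exceeds a non-imprinted film's response.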